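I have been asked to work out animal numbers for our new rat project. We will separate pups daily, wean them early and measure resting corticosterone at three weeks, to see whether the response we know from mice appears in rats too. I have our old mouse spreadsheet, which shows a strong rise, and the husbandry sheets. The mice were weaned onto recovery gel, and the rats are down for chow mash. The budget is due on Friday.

A quick calculation from the mouse numbers could promise a rise that never comes, and we would then blame the species. I would be changing the food too. In mice, low-protein, vitamin-free gel alone tends to lower weight and raise corticosterone, while moistened chow leaves both near normal. Our old effect may be partly malnutrition, and shaving a third off it will not help if the effect on mash is zero.

I do not know that rats behave the same way, since the evidence comes from one mouse strain at P21. I will check the old gel's composition and budget for a pilot with several normally reared litters and several separated litters on mash. Any gel group would need agreed growth endpoints and would count as combined separation and nutritional stress.

From the pilot, I will calculate litters per group as 16 × (SD/difference)², using the SD of litter means, for 80% power at two-sided α = 0.05. If the difference is near zero, I will propose stress reactivity as the outcome. Any species comparison must wait for matched diets.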